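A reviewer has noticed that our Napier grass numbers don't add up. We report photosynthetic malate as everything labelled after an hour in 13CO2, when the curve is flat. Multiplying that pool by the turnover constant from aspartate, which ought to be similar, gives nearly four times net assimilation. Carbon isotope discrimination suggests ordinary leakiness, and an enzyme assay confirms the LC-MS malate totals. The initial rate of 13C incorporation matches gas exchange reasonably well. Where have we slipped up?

Most likely you have overestimated the photosynthetic pool. An hour is long enough for label to reach malate outside the C4 shuttle, so even a clean plateau is only an upper bound. Multiplying all of that by a fast rate constant inflates the flux. With ordinary leakiness you would expect about 1.2 to 1.4 times net assimilation, so you have roughly a threefold excess to explain.

I would check these, in order of likelihood:

1. Fast and slow malate have been combined. Shuttle malate labels within seconds, and other malate probably over minutes. Aspartate is nearly all active, so use it as a clock, after confirming that its unlabelled fraction falls in one phase towards zero. Regress percent unlabelled malate on percent unlabelled aspartate, using individual samples from the first 20 seconds. The intercept is the malate left unlabelled when aspartate is fully labelled, so 100 minus the intercept is the active percentage. Report its confidence interval. The plateau may sometimes overstate the pool only slightly, so compare both estimates in your own leaves.

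2. Aspartate's constant doesn't transfer. A turnover constant is flux divided by pool size, so sharing oxaloacetate as a precursor doesn't make the two equal. Napier grass mainly shuttles malate, and a small aspartate pool can turn over much faster, which would also make the regression underestimate the pool. Compare one and two exponential fits of unlabelled malate against time, allowing for a portion that never labels. If its fast phase has a longer half time than aspartate, use its own constant and amplitude.

3. Atoms have been counted as molecules. After an hour, label has spread into all four carbons, but only one is released per turn of the shuttle. If your pool is expressed as 13C equivalents, that alone could inflate the flux up to fourfold. This takes minutes to check in the spreadsheet, so do it before refitting.

If your early sampling is too sparse to separate the phases, repeat with points at about 0, 5, 10, 15, 20, 40 and 60 seconds and 2, 5, 10, 20 and 60 minutes, quenching in the light.

Otherwise, base the flux on your initial incorporation rate, which agrees with gas exchange. Tell the reviewer that the original figure represents malate labelled within an hour, and withdraw the flux derived from it. Avoid calculating the pool backwards from assimilation and presenting that as independent agreement.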